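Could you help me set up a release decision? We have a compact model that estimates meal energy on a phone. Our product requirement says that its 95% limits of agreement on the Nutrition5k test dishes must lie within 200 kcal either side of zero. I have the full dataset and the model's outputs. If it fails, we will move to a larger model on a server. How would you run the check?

The standard check takes differences from the published energy values, and its weakness is that it can fail a model for mistakes in those values. Less than 1% of Nutrition5k's test dishes have hugely inflated weights, yet they can multiply the width of the energy limits by up to ten, because variance grows with the square of each miss. A server model would face the same faulty references.

1. Give the records to someone who hasn't seen your outputs. Have them flag impossible totals, strange ingredient weights and ingredient lists that don't add up to the dish mass. Screening total mass alone misses some errors.
2. Have them correct gross weight errors from the photographs, then recalculate mass and all nutrients.
3. Take predicted minus corrected energy for each dish, and compute the mean ± 1.96 standard deviations. Valid dishes stay in, however badly the model does on them.
4. Repeat with the published labels for comparability, and record how many dishes were edited.

Base the release decision on the corrected limits. If both fall within your 200 kcal allowance, keep the phone model.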